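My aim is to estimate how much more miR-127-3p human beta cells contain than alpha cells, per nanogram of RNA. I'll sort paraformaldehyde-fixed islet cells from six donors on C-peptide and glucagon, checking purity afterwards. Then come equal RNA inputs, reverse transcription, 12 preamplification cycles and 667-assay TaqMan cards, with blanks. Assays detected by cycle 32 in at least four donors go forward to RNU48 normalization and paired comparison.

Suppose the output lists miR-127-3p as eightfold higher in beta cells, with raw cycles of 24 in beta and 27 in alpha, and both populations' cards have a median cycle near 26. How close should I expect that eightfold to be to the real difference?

The first thing I'd check is whether RNU48 differs between the two cell types, because any difference in its abundance or recovery would pass directly into your ratio. Your numbers answer that. The raw gap is three cycles at equal RNA input, which is already eightfold, so normalization changed essentially nothing. The matching card medians also argue against poorer RNA quality or reverse transcription in alpha cells. A general bias large enough to explain the result would have separated those medians by about three cycles.

Amplification bias should mostly cancel, since you are comparing the same sequence with the same assay through the same twelve preamplification cycles. Both readings are well clear of your cutoff. Imperfect efficiency matters a little: at 1.9-fold per cycle, three cycles represent about sevenfold.

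Cross-contamination doesn't cancel, because stray beta cells add disproportionately to the alpha signal. If they supplied 2% of the alpha fraction's RNA, the true ratio would be roughly ninefold, and at 5% it would be roughly thirteenfold. With a clean sort this is a modest underestimate, and your purity check will let you size it.

I'd report about eightfold more miR-127-3p per nanogram of RNA in beta cells, and expect the real difference to be within roughly a factor of 1.5 to 2 of that. Take the actual interval from the six paired donor differences. Raw input, RNU48 and the card median all give the same answer, so there is no reason to change the normalization.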